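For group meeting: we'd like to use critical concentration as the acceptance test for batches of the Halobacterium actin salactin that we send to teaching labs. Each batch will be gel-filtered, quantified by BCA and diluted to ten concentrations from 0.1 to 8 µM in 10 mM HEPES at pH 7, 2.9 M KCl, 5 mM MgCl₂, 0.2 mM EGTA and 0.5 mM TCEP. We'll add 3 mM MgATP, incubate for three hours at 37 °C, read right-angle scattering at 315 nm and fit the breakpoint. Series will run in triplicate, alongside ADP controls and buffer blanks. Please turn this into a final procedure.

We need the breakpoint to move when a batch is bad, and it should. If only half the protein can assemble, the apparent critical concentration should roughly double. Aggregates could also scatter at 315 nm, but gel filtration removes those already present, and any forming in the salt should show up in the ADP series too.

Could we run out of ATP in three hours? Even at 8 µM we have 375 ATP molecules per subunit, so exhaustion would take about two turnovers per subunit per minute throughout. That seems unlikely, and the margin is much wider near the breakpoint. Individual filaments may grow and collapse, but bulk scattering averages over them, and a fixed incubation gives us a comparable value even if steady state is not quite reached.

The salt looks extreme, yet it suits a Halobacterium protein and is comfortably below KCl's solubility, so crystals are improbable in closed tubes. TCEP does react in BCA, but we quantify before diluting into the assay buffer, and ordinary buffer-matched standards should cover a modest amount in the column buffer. If a series came out flat, though, could we tell dead protein from polymer that we cannot see? Scattering depends on particle size as well as amount, and our controls are all negative ones. Reasoning stops at that doubt. Limited experimental evidence on salactin suggests the rest: it can assemble under these conditions without scattering detectably, and becomes visible with a crowder, perhaps through bundling.

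We'll establish a reference batch by pelleting a PEG-free ATP series at about 436,000 g for 30 minutes. With that batch, we'll pilot scattering at 8 µM with and without 17.6% PEG 8000, adjusting PEG until ATP gives a clear rise while ADP and blanks stay low and crystal-free. Routine batches then follow our proposed triplicate procedure with that PEG level in every tube. We'll report the breakpoint as apparent, since crowding may move it, and ship batches that fall within the reference's repeat range.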